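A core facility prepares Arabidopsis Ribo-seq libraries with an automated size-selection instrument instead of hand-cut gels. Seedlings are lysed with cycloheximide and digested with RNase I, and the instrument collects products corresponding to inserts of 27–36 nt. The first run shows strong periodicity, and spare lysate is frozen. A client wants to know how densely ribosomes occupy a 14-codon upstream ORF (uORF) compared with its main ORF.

**1. Why might this precise selection give a biased answer?**

Like a narrow gel slice, it excludes the roughly 21–25 nt footprints attributed to ribosomes with vacant A-sites, which occur even with cycloheximide. These can be enriched near starts and, on one lab's evidence, at stops and in 5′ leaders. A 14-codon uORF therefore probably loses proportionally more signal than its main ORF. Periodicity cannot reveal that loss.

**2. What should the facility change?**

It should process the spare lysate with settings validated to recover 20–38 nt inserts. Plotting read ends around stop codons should identify two classes with shared 5′ ends and 3′ ends about 8–12 nt apart. After confirming that short reads are periodic, it should divide uORF reads per codon by main-ORF reads per codon, using short, long and combined counts.

**3. How much will the answer move?**

It may rise only slightly. Short footprints are usually a minority, findings differ between labs, and the uORF bias has not been tested directly. Measure it by comparing the combined ratio with the long-only ratio.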